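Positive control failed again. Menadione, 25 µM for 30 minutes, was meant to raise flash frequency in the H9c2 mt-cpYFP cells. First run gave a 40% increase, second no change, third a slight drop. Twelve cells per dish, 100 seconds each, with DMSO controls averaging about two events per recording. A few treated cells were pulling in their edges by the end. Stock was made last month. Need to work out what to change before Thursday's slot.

My best bet is that menadione is an unreliable control here: with about 24 events per dish, counting noise could explain all three results. Retracting edges also suggest toxicity, and the stock may have degraded.

1. I'll make fresh stock, protect it from light and match the DMSO.
2. Before Thursday, I'll try 5, 10 and 25 µM for 15 and 30 minutes, keeping conditions that preserve shape and TMRM signal. Old stock at 25 µM goes alongside to compare potency.
3. I'll record the same cells before and after treatment for 300 seconds each at low laser power, using three dishes per condition and scoring blind.

If counts stay flat, I'll record TMRM simultaneously, since stressed mitochondria can depolarize without flashing. That may not hold in H9c2, so I'll compare TMRM drop frequency and the fraction with a flash against DMSO.

If healthy cells still don't respond, I'll try pyruvate readdition after brief substrate withdrawal, since flashes depend on respiration.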